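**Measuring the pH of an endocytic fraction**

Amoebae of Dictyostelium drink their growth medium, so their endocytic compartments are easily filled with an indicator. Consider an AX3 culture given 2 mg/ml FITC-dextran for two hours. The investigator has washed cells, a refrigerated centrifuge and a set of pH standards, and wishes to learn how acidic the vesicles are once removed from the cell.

The most consequential choice is the isolation medium. Although cytosol-like KCl seems natural, monovalent ions above some 25 mM can promote aggregation and alkalinization. Protons probably escape in exchange for cations while the chilled pump lacks fuel. Later ATP is an unreliable remedy.

Osmotic support should therefore come from 210 mM sucrose, held constant throughout. Include 20 mM HEPES free acid, 6 mM each of potassium sulfate and sodium chloride, and 1 mM each of magnesium chloride and fresh dithiothreitol. Titrating to pH 7.3 with Tris avoids further sodium or potassium.

Chill the cells in five volumes of medium and pass them twice through a 5 µm polycarbonate filter. Remove debris in the cold at 1,000×g (five minutes), 2,000×g and 4,000×g (ten minutes each), then sediment vesicles at 20,000×g (ten minutes). Omit lengthy gradients, which can cost acidity. Resuspend in medium containing 1 mM ATP and 10 mg/ml bovine serum albumin, and promptly compare the 494/450 nm excitation ratio, at 518 nm emission, with the standards.

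Support for the threshold is limited and inconsistent. Verify it by following pH and aggregation across salt concentrations of equal osmolarity.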